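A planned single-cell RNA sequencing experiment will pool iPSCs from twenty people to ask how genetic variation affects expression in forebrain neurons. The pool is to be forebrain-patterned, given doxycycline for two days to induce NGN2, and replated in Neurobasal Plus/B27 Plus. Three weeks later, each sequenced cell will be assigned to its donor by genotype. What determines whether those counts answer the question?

A cell's counts reflect its genotype acting within its cell type. Pooling gives every donor the same environment, but that environment also helps set the cell type. Immediate Plus makes young NGN2 neurons more posterior, forebrain patterning notwithstanding. Thus the whole pool shifts, and comparing donors cannot recover the missing forebrain context.

The correction must therefore come before sequencing, and a week's postponement removes most of the shift. Retain the patterning, plate the pool into standard Neurobasal with retinoid-free B27, and begin Plus feeds seven days later.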